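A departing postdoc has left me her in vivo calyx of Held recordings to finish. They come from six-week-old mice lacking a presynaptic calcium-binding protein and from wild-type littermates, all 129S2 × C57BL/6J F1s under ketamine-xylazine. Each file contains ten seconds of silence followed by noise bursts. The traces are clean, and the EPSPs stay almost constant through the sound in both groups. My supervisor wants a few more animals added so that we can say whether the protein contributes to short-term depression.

The wild types are flat too, and they are 129S2 hybrids. That cross fires spontaneously at roughly double the C57BL/6J rate and shows very little depression to sound. What the files call baseline is probably a synapse already depressed by its own ongoing activity. If controls have almost no further to fall, adding similar animals will tell me little about the protein.

I can start with those silent stretches. I will extract each cell's firing rate, then measure EPSP strength as maximum rising slope, since the spike obscures the peak. My index is the average slope in the final 50 ms of sound divided by the average before sound. If this index climbs toward one as spontaneous rate increases, masking becomes more plausible. That check matters, because the strain difference rests on few animals and tonic depression remains an inference.

The real remedy is a new cohort, and I will propose this:

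1. We obtain the allele on pure C57BL/6J, backcrossing if necessary, and use littermates aged 30–60 days. Auditory brainstem responses will show whether hearing is still intact.
2. We log spontaneous firing in every neuron and collect two to three times as many cells as we need below 20 Hz.
3. We present 80 dB SPL broadband bursts lasting 400 ms, aiming for steady firing near 150 Hz. Each 4 s sweep includes a second burst after a gap of 40–1280 ms.
4. We confirm that quiet control cells lose roughly 40% of their strength and that controls recover with a time constant near 200 ms.
5. We test genotype separately on either side of 20 Hz, after checking that spontaneous and driven rates are comparable. Faster resting activity alone could imitate reduced depression.

Until then, I will describe the depression result as inconclusive. Her recordings remain useful for examining transmission failures and recovery from action potential depression.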